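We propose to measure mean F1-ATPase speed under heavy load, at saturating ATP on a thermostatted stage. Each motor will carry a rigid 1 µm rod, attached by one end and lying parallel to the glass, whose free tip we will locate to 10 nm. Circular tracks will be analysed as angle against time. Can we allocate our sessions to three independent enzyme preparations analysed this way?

Temperature differences between sessions would ordinarily concern me, but the stage is controlled.

I also considered the shape requirement, since screening on appearance skews an average if some true cases cannot meet the standard. With small beads, many F1 rotors look like blobs, and the clear circles can be disproportionately slow. Those experiments need directional power spectra both to find rotors and to time them, because noisy angle traces lose turns.

That problem requires orbits small enough for noise to obscure. Here each rotating tip sweeps a radius about a hundred times the localisation error. Every rotor will draw a ring, and noise will not carry it across the centre. Proceed with the three preparations, selecting circles and fitting angle against time as proposed, and report the mean speed at this load with its variation between preparations.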